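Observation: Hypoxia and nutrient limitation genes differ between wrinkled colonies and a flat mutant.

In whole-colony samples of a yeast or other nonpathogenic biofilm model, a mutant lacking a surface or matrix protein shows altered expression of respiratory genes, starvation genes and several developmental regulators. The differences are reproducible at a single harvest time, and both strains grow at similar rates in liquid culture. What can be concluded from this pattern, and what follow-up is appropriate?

You can conclude that the protein is needed for normal structure and that its loss changes average expression, but not that it regulates those genes or that flatness explains them. Architecture is one plausible cause. Wrinkling alters surface area, thickness and contact with the agar, and therefore the oxygen and nutrients that cells receive. Developmental regulators themselves respond to starvation and hypoxia.

Other explanations deserve attention. The colonies may contain different proportions of growing, starved and differentiated cells, or they may have reached different stages by harvest. Similar liquid growth excludes neither. Cells may also respond to losing the protein itself. In Saccharomyces, flatness alone can change bulk expression very little, whereas deleting FLO11 can alter many genes, including its own regulators, possibly through feedback.

I would start with a time course, sampling before wrinkling, at its onset and at maturity, with at least three biological replicates. Match inoculum, agar volume and colony spacing, and include a complemented mutant and shaken liquid cultures. RT-qPCR on about ten representative genes is enough initially. Differences that appear only after wrinkling are consistent with a structural effect, while earlier ones, especially if also present in dispersed liquid cells, suggest a more direct role.

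Next, compare an unrelated flat mutant, since changes caused by shape should be of similar size in both. In Saccharomyces, try cis3Δ, checking that it is flat and retains FLO11 expression in your background. Overlap with flo11Δ alone could just reflect reduced Flo11. Grow the strains under lower and higher oxygen, and vary nutrients separately. If the expression gap closes, the local environment is probably responsible. Score morphology too, because oxygen limitation can itself promote wrinkling.

If the result remains ambiguous, sample the rim and center separately or image reporters in colony sections to distinguish altered cell proportions from changes throughout the colony. GFP needs oxygen to mature, so RNA FISH is safer for hypoxic regions. Save knockouts and epistasis tests for regulators that change early and independently of shape.

Throughout, freeze each colony within a minute or so of scraping, without washing, because these transcripts respond quickly to handling.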